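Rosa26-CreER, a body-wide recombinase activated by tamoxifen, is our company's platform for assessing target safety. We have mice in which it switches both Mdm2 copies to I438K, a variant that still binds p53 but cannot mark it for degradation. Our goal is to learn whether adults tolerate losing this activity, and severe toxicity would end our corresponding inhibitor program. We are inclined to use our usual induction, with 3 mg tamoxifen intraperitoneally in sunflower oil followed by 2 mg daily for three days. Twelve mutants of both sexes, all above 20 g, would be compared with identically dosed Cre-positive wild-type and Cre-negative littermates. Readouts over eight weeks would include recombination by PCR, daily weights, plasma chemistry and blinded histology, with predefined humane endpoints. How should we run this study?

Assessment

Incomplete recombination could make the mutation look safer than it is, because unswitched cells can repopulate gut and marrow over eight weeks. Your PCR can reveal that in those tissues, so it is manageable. The opposite error, making it look more dangerous, would cost you the program. Identically dosed littermates exclude harm from the procedure alone, but what about harm that needs both procedure and mutation? I438K should let p53 accumulate, restrained by binding yet ready to respond to stress. Meanwhile, you would be repeatedly injecting oil and tamoxifen around the intestine, which is very sensitive to p53 activation.

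The design alone cannot predict how much that matters. Experiments have found that this route can damage the mutant gut badly enough to reach humane endpoints, and that subcutaneous delivery usually avoids this without sacrificing recombination. The observations are few, and local stress is still an unproven explanation.

Run the study with subcutaneous tamoxifen, at 3 mg and then 2 mg daily for three days, starting with a few animals to check weight and gut histology. Confirm switching both early and at the end before calling the loss tolerable. I am fairly confident about the route, while your chemistry and histology must still decide the target's safety.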